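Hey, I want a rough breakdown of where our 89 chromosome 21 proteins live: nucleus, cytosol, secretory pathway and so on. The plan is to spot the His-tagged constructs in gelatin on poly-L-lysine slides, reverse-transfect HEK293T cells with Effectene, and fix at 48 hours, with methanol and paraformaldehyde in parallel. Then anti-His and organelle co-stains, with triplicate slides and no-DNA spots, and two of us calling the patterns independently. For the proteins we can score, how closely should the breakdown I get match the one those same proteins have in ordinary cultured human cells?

I'll start with whether the printed format could disturb sorting. The gelatin and lipid determine how DNA enters, but the proteins are then made and sorted by ordinary human machinery, and by 48 hours the cells have had time to settle. Overexpression matters more, since it can back membrane proteins up in the ER, produce aggregates or swamp a binding partner. To spoil a rough breakdown, though, it would have to move a sizeable share of proteins between broad classes. I doubt it will. A surface protein delayed in the ER still counts as secretory, and most nuclear proteins remain visibly nuclear when abundant.

I also wonder about the tag, since you don't say which end carries it. An amino-terminal tag can disrupt mitochondrial presequences or be lost with a signal peptide, while a carboxy-terminal one can mask retention or lipidation motifs. Those are sequence-specific problems that should affect a minority of a mixed set, and you can flag the candidates beforehand. Proteins that become undetectable also drop out of the comparison you're asking about.

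For the proteins you can score, I'd expect a good match at the level of nucleus, cytosol and secretory pathway, with each share within roughly ten percentage points as a loose estimate. Expect a handful of individual disagreements, especially in finer assignments such as ER versus plasma membrane. I'd go ahead, score moderately expressing cells, allow a combined nuclear and cytosolic category, and treat calls as provisional where the tag adjoins a predicted targeting signal.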